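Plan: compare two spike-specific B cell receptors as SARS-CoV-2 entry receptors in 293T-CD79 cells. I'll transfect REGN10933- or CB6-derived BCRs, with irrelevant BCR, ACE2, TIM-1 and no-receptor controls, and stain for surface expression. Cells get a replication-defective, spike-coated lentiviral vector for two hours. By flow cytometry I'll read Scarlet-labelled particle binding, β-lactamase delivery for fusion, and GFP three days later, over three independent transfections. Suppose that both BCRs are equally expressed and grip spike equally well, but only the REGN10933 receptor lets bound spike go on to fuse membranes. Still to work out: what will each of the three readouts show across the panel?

The β-lactamase fusion assay was developed for HIV particles entering cells through conventional receptors. It relies on packaged enzyme reaching a cytosolic dye only after membrane fusion, and on the cells loading and retaining that dye. A spike-coated lentivector and 293T cells preserve these properties. A BCR may internalize many particles without fusion, but their enzyme remains behind the viral and endosomal membranes, so capture should not register as delivery. Scarlet, in contrast, reports both surface-bound and internalized particles.

Reporter protein carried in captured particles could conceivably make the CB6 cells look transduced. However, three days of division and degradation should leave it far below newly expressed GFP, and the fusion assay provides an independent check.

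A further concern is that 293T cells are slightly permissive to spike-coated vectors, so tethering alone might increase background entry. TIM-1 tests this directly, since it binds envelope phosphatidylserine without triggering spike. Any increase is likely to be small beside entry through an overexpressed functional receptor, and would not erase the contrast between the BCRs.

The REGN10933 BCR should therefore be positive for Scarlet binding, β-lactamase delivery and GFP. The CB6 BCR should give comparable Scarlet binding, with fusion and GFP at or near background. ACE2 should be positive in all three, although its levels need not match those of REGN10933. TIM-1 should show binding with little or no fusion or GFP, and the irrelevant BCR and no-receptor cells should be near background throughout. Fusion and GFP should rank the panel similarly without giving identical percentages, because they differ in timing and sensitivity, and GFP also requires reverse transcription and expression. Equal binding with unequal β-lactamase delivery places the difference between the BCRs after attachment and at or before fusion.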